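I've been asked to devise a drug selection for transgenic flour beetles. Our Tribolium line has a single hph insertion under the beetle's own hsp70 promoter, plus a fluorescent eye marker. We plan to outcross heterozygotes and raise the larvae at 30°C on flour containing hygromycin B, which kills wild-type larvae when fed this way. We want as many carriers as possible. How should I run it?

Delivery through dry flour would be most people's worry, but the death of wild-type larvae shows that the drug gets in.

Less certain is the defence, which sits behind a promoter built to respond to stress. Without its signal, a promoter of that sort makes a small, site-dependent amount of product, which may or may not meet the need.

In Drosophila, that amount can be enough for G418 selection and still leave hph carriers dying, probably for lack of enzyme. I can only suspect this in beetles. If it holds, I would lose carriers at ordinary rearing temperature, and cutting the dose to save them could admit non-carriers.

So I'll test heat and dose together before choosing either. Flies get 37°C for 30 minutes every two days for a week, starting a day after setup, but beetles need their own inducing temperature. I'll find a tolerated pulse that raises hph transcript, then rear the cross and wild type on several doses and vehicle, with and without repeated pulses, four vials each. Counting fluorescent survivors against the matching vehicle should reveal whether induction is needed. I'll take the lowest dose that leaves no non-carriers and nearly all carriers.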